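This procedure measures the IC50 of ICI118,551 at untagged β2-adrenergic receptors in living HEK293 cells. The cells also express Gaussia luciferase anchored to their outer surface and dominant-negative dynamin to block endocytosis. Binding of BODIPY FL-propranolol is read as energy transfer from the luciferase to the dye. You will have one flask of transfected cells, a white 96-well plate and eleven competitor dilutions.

1. Incubate cells, competitor and 300 nM tracer for 2 hours **on ice**. At room temperature, low ICI118,551 concentrations raise the signal and distort the fit. Extra receptor reaching the surface, which blocking endocytosis cannot prevent, is a possible but untested cause.
2. Add substrate and read promptly without washing, because the plate warms quickly.
3. Subtract the tracer-free ratio and normalize to tracer alone, so any rise above 100% is visible.
4. Fit one site only if the decline is monotonic. Deleting high points or constraining the top merely hides the problem.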